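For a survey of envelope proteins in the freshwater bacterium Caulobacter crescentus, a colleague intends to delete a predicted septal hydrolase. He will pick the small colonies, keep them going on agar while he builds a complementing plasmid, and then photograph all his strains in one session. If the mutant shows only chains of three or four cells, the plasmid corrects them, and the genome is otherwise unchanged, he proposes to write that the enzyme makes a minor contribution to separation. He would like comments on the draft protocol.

The protocol can show that the enzyme contributes to separation. The word "minor" needs more, because all the photographs would come after an unrecorded number of transfers.

In Campylobacter jejuni, plate passage makes a mutant lacking the amidase AmiA grow faster and lose its longest chains, while sequencing reveals no suppressor. The support is qualitative, consisting of bench observations and micrographs in a single strain. Whether a Caulobacter hydrolase mutant does likewise is unsettled, so he should presume neither that it holds steady nor that it recovers. His controls will not decide the matter, since a plasmid can correct a softened defect as well as a severe one. One additional imaging session is a small price.

I would revise the protocol as follows.

1. Keep several independent deletion isolates, and number every transfer from the plate on which each first appears.
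2. Examine them as soon as there is enough growth, without waiting for the plasmid. This is the change that matters most. Use the usual Caulobacter medium and a fixed plate age, with the parent alongside.
3. Note colony size and texture, and image cells on a 1% agar slab. Include clumps, where long chains are easily overlooked.
4. Freeze some of each isolate that day. This is worth trying as a reserve, although an early phenotype is not assured of surviving storage.
5. Passage five times and repeat the observations under identical conditions. Add the complemented strain when it is ready, recording its history too.
6. Compare growth, texture and longest chains separately. The working culture will serve for any trait that matches the early isolate.

His description of the enzyme's importance should come from the first imaging session, with the later results and both passage numbers in the same figure. I recommend that he book the microscope for the week the first colonies are due.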